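A hasty reader would dismiss the glow of unstimulated dectin-2 reporter cells as spontaneous signalling. But when this sugar-binding receptor is given extra adaptor protein, it probably senses glycans in the culture itself. Activity labelled ligand-independent may have a ligand after all.

Untreated glioblastoma cells can mislead similarly. Platelet lysate in their medium activates interferon signalling through an unknown ingredient, so test compounds probably look weaker than they are. In neither case does adding nothing guarantee that nothing is there.

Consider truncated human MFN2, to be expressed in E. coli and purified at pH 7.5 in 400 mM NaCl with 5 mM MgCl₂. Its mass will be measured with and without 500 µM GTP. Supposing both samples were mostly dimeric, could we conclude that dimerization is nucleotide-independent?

That inference needs a control free of the stimulus, and a sample supplied beforehand responds little to more. The bacterium here corresponds to the culture medium, and the dimer to the raised signal. A nucleotide-driven process would be misclassified as constitutive.

MFN2 purified this way does retain host nucleotide and is largely assembled already. To obtain empty monomer, omit magnesium and use 1 M NaCl for lysis and Ni-NTA, followed by 800 mM for dialysis. Reserve 150 mM KCl and 5 mM MgCl₂ for gel filtration. Verify by HPLC that denatured protein releases no nucleotide, then repeat the comparison, expecting monomers without GTP and dimers with it.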